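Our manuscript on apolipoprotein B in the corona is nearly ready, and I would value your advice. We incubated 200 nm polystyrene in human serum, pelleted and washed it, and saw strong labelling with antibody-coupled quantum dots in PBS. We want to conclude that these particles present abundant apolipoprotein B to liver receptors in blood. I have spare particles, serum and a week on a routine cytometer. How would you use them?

Label the particles while they are still surrounded by 50% serum, depleted of free apolipoprotein B. Expect something like a fifth to a twentieth of your PBS signal. Washing probably removes a soft layer of proteins that otherwise hides the epitopes. That explanation is inferred and the range comes from few targets, so obtain your own ratio.

Begin at 10¹¹ particles/mL and go higher if side scatter overlaps the probe-only blank. You want a crowd in the beam, because individual particles are barely detectable. Lock the concentration, flow and gains once 5% of the PBS signal would be measurable.

Prepare probe series in PBS and depleted serum, shake for an hour at 37 °C, and acquire directly. Subtract blanks and compare fitted Hill plateaus.

Spend the remaining days explaining any gap. Particles taken out of depleted serum, washed and stained in PBS should regain their signal if the epitopes survived. Particles stained first, washed and placed in serum should stay bright if detection is unaffected. Those outcomes indicate obstructed binding, provided an assay rules out leftover free target. Word your conclusion as antibody accessibility, since receptor binding needs its own test.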